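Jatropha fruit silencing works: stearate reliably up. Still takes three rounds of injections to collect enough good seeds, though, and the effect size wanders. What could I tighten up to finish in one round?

I'd tighten fruit age first, since it affects both survival and how much oil is made before silencing starts. Hand-pollinate and tag flowers over a few days, then inject only within the age and diameter window that gave your best seeds. Set the number from your records: if one injection in four gives a usable seed and you need twenty, inject about 110 per construct.

Your losses will show what to fix next. If they're mostly the youngest fruits, try injecting later, while oil is still accumulating fast. Young castor seeds tend to abort after injection, but jatropha may differ, so check a few ages through to harvest. Fruit dropping within days suggests wounding, so use a finer needle with a depth stop and inject a small, fixed volume slowly. Browning afterwards suggests too much inoculum, assuming you use Agrobacterium, so compare your usual density with half and with buffer alone on a few spare fruits. Late shrivelling in untreated fruit too points to resources, so thin the clusters and water evenly.

For a steadier effect, start cultures from the same glycerol stock, fix the induction time, and harvest at the same age after pollination. Spread constructs and controls across each plant, and count the fruit as the replicate.

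Uneven delivery probably explains the remaining scatter. Halve each seed's endosperm for fatty acids and qPCR: if stearate tracks knockdown, add a fluorescent marker and sample only expressing tissue. If fruit supply is limiting, stagger injections by tagged age and analyse everything in one batch.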